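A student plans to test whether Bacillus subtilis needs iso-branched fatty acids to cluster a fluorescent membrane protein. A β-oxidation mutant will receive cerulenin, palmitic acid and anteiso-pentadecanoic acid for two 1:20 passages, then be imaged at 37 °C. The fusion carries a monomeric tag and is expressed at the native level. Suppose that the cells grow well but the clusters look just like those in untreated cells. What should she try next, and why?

Model answer: Artificial aggregation of the fusion is the familiar suspect, but a monomeric tag at native abundance makes it unlikely.

The weaker point is that removal of a component has been assumed from the amount of growth. Growth dilutes what cells inherit, yet the total falls as predicted only if nothing more is made. Wherever a source may still be trickling, an unchanged phenotype could simply mean that the component is still there.

Two passages predict that 0.25% of the original iso-branched chains remain, but the true amount could be much higher, and healthy growth is no evidence of replacement. In heavy-water minimal medium, clearance and adaptation take about five to eight passages, possibly because synthesis continues while the cells adjust. The evidence is limited, and her medium may behave differently. Still, she risks declaring these chains dispensable without ever having removed them.

She should repeat the experiment with time for at least eight passages, diluting 1:20 whenever the OD600 reaches 0.8–1.0 and using fresh cerulenin from a titrated batch. Each passage needs a companion culture with inhibitor but no fatty acids, in which growth would reveal a failed block. Because slight synthesis can escape that test, she must also analyze fatty acid methyl esters by GC/MS at every passage. If the iso-branched peaks plateau, she should recheck the inhibitor. Once they are undetectable, she should image the cells and measure the composition of that same culture.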